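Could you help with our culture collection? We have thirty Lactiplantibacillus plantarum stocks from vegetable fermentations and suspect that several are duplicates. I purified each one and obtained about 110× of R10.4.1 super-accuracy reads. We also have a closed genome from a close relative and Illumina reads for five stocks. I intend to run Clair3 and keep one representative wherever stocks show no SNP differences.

Before discarding anything, make sure that a second caller also finds no differences. With `--haploid_precise`, Clair3 can mistake a real SNP for a heterozygous site and omit it without warning. A stock's only distinguishing SNP could disappear, and no recount of Clair3's positions would reveal it. Here is my plan.

First, align everything to your closed genome. Your depth meets the 100× target. Use the Clair3 model matching your basecaller, with `--include_all_ctgs --no_phasing_for_fa --haploid_precise`, and analyse those alignments separately with BCFtools or PACU.

Second, plot each caller's quality scores and set its cutoff accordingly. Begin with an allele frequency around 0.8, since Illumina-style thresholds reject too much.

Third, make one list of every position passing either caller in any stock, and tally bases there in all thirty. This matters most. Write N unless forward and reverse reads both give a clear majority, and never assume that an absent call means reference.

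Fourth, rerun Clair3 without the haploid flag where the callers differ. Rescue a heterozygous call only when the tallies and other caller confirm it. Rescuing them all would bring in many more false SNPs than true ones.

Fifth, keep repeats wherever mapping is unique and coverage normal. If recombination needs removing for a tree, use Gubbins and compare its exclusions between callers.

Finally, compare the two sets of alleles and build a tree from each. Keep any stocks whose placement conflicts, and check doubtful duplicates using Medaka-polished Flye assemblies.

The omissions are known from Enterobacterales with one Clair3 version, and this rescue scheme has not been formally tested. Use your five Illumina stocks to assess both mapping and assembly, because the better route varies by organism. That comparison may flatter whichever route shares the Illumina pipeline's caller.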